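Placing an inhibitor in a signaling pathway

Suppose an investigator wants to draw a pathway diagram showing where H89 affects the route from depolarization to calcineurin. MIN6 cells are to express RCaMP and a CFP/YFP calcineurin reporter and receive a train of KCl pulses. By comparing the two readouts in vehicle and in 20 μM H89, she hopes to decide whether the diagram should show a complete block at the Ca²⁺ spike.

A block can be drawn only if the spikes really disappear, and RCaMP cannot establish that here. H89 eliminates its response to KCl in MIN6 cells even though spiking continues. A diagram based on that trace would cut an intact link and might assign any calcineurin response to an imaginary bypass.

The proper readout is YC-Nano50, a high-affinity Ca²⁺ indicator. Because it contains CFP and YFP, it is paired with RCaMP in a parallel culture that has no calcineurin reporter. Give both cultures the same train of 15 mM KCl pulses, with and without H89. Introduce the inhibitor ahead of the train and return it to the bath after each rinse. In vehicle, both indicators should mark the pulses.

Spikes are then identified as transient YC-Nano50 increases that align with the stimulus and surpass those caused by buffer changes alone. Their presence under H89 shows that the parallel cells still spike, although it does not say how strongly. With that result, the investigator should keep the arrow from depolarization to Ca²⁺ and draw no complete block.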